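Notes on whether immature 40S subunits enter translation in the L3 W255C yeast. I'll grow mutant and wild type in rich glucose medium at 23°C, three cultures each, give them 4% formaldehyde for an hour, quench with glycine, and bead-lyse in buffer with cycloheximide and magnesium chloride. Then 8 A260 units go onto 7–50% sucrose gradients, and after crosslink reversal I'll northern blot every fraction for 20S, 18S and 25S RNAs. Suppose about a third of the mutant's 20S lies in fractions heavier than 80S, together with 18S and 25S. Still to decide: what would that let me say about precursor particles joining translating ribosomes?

A sucrose gradient separates particles by size and shape, so RNAs can share a fraction without sharing a complex. Formaldehyde preserves weak associations, but it also joins things that merely lie close together. Treatment at 4% for an hour is heavy fixation, and the cytoplasm is crowded with ribosomes. Pre-40S particles could therefore become linked to one another or to neighbouring ribosomes, making aggregates that run beyond 80S and contain 20S, 18S and 25S. Reversing the crosslinks before blotting would leave these looking just like precursors in polysomes.

Could that account for a third of the 20S? Under these conditions it plausibly could. The wild type gets the same fixation, but if the mutant accumulates cytoplasmic precursors, it has a different pool available for trapping. Three cultures would simply reproduce the artefact.

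The result would therefore let me say that about a third of the mutant's 20S sediments in heavy complexes after fixation. That is compatible with entry into translation, but does not establish it.

I need to see whether the heavy 20S moves when polysomes are dismantled. I'll withdraw glucose from half of each culture for about ten minutes before fixation, with no cycloheximide beforehand, so that initiation stops and ribosomes run off. Precursors engaged in translation should leave the heavy fractions along with the polysomes, while signal that stays behind would point to aggregates or other nontranslating complexes. I'll also run unfixed, cycloheximide-treated extracts with and without mild RNase digestion, which should collapse true polysomes towards 80S. EDTA would be a poor test on fixed material, because crosslinks can hold the subunits together.

If 20S follows the polysome peaks without fixation and shifts with both run-off and RNase, I'll have good evidence that the precursors join translating ribosomes.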